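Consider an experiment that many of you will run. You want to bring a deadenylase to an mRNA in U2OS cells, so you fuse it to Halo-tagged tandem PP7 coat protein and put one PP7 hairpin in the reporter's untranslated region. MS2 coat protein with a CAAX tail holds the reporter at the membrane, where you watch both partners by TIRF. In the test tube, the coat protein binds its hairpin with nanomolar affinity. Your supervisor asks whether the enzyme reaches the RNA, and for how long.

Take two movies, a fast one for dwell and a five-minute one for recruitment. Whatever the test tube suggests, this coat protein stays on one hairpin for only a few seconds in a live cell, and then another molecule arrives. If you image every 15 s to spare the dye, you miss most visits, and closing the gaps turns several molecules into one long event.

So for dwell, use about 1 nM ligand, 100 ms exposures and frames about 0.3 s apart or faster. Bridge as little as possible, and fit the on times, allowing for missed short events and truncated tracks. A vanishing spot on a visible RNA means dissociation, provided that dwell barely changes with laser power and shortens on a weaker hairpin.

For recruitment, use about 100 nM ligand, image every 2 s, and count any mRNA with at least one colocalisation of 8 s or more. Never use that cutoff for dwell, because it discards roughly nine visits in ten. Expect your enzyme to be present intermittently, and measure its timing yourself, since the evidence comes from one construct in one cell line.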